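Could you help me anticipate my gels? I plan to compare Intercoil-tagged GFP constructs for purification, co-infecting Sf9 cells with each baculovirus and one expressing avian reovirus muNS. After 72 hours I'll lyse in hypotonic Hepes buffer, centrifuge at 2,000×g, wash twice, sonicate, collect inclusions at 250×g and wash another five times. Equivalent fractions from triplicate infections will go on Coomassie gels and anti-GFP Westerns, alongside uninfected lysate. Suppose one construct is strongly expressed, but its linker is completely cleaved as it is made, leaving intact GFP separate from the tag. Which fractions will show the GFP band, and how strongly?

Once the linker is cut, GFP is a soluble protein of about 27 kDa with no means of binding muNS. The roughly 7 kDa Intercoil tag may still enter inclusions, but anti-GFP will not detect it. Free GFP diffuses out of a ruptured cell within seconds and does not sediment at either 2,000×g or 250×g. Even strong expression, roughly a few milligrams per millilitre of cytoplasm or somewhat more, is within its solubility.

One possible complication is incomplete hypotonic lysis. If roughly 10% of cells survived, they would carry 10% of the GFP into the first pellet, then release it during washing or sonication. This would add a weaker band to the intermediate fractions, but contaminating the final material would require cells to survive sonication too.

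Another is liquid carryover, set against the sensitivity of the Western. If each pellet retains roughly 5–10% of the liquid, the first spin and two washes leave 0.1% or less of the released GFP. The later spin and five washes reduce dissolved GFP by about another millionfold. A lysate lane containing a microgram would therefore correspond to far less than a picogram in the final lane, below ordinary detection.

Expect a strong band near 27 kDa, smaller than the intact fusion, in the total lysate and at nearly equal strength in the first 2,000×g supernatant, probably visible by Coomassie as well as Western. The first pellet, early washes and post-sonication supernatant may show weak bands, fading with further washing. The purified inclusions should show muNS by Coomassie but essentially no GFP, and uninfected lysate should be negative.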